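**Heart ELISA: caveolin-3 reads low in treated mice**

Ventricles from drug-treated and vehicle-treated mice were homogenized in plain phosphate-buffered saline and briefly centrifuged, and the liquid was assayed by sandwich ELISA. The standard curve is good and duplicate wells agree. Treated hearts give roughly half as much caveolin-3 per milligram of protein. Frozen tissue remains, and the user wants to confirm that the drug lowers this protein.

Without detergent, even gentle centrifugation can pellet much of a membrane protein, and treatment can change how much. Redistribution can therefore read as a twofold loss.

Homogenize more tissue, save uncleared input, and spin the rest as before. Resuspend the pellet to the supernatant's volume. Solubilize all three identically in an ELISA-compatible detergent and assay equal volumes. Check that pellet (P) plus supernatant (S) approximates input, then compare p = P/(P + S) between groups. Report lower abundance only if the uncleared total falls. Higher p with an undiminished total indicates redistribution.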